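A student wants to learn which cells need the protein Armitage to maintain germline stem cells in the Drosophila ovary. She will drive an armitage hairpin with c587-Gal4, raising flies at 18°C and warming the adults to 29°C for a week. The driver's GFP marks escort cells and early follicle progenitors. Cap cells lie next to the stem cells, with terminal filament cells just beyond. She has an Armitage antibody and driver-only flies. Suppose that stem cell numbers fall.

**1. Why can't she name escort cells from the GFP pattern?**

In the germarium, c587-driven RNAi against piwi or Yb also depletes GFP-negative cap cells, and cool rearing does not prevent the reduction in Piwi. This is not established for Armitage, but the same behavior would leave two kinds of stem cell support affected.

**2. What should she measure?**

She should stain for Armitage in both genotypes before and after warming. The PZ1444 marker, together with position and shape, identifies cap and escort cells independently of Gal4. She should compare each type, including terminal filament cells, with the same type in controls, whose staining must clearly exceed background.

**3. How does the staining determine her conclusion?**

If escort cells lose Armitage while unmarked cells match controls at both times, she keeps the narrower map for this hairpin. If cap cells are reduced at either time, she counts them as affected and attributes the stem cell loss to one or more of the depleted types.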